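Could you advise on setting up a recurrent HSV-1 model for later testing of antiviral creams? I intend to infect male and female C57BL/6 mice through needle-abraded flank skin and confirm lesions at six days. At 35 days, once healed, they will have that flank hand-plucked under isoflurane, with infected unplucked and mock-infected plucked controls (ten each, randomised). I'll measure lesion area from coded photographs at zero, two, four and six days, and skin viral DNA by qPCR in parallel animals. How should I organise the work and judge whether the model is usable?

Latent HSV-1 should reside in the ganglia supplying the infected flank, and plucking injures skin served by those neurons, making it a plausible trigger.

Handling stress or cooling could also provoke reactivation. To explain the result, however, either would have to produce visible disease in many animals. Mice rarely develop spontaneous recurrences, and brief anaesthesia or a small bald patch is mild beside direct follicle injury. Matching anaesthesia, handling and warming in unplucked controls is sufficient. Cream testing also depends more on a reproducible trigger than on its exact mechanism.

Plucking damage could resemble herpes, but the mock-infected group and viral DNA measurements will distinguish them.

The design should work as planned. With animal ethics approval, humane endpoints and analgesia agreed, map primary lesions at day six, enrol healed mice with confirmed disease, and balance groups by sex and initial severity. Part the fur to inspect unplucked skin, and sample matching sites for qPCR, including at baseline. Judge the model usable if new lesions arise in the previously affected dermatome, exceed both controls and coincide with rising viral DNA. Recurrence in roughly half or more of the mice, lasting several days, would be a practical target. Use the observed variation to size a comparison of cream with vehicle.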